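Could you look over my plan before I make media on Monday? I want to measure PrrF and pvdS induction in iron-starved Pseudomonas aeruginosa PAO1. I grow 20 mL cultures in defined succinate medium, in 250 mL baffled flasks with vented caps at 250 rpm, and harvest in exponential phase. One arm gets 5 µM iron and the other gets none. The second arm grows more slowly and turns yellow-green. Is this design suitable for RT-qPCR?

Go ahead with iron omission as you have planned. It becomes unreliable when P. aeruginosa respires nitrate anaerobically, where it can nearly arrest growth with hardly any rise in PrrF or pvdS. There, poor growth and low cellular iron would not establish a response, and I would add the Fe(II)-binding protein calprotectin to replete medium to get both growth and induction. Results with that approach vary by lab, so it would need a pilot.

Your shallow cultures in shaken, vented flasks are aerobic, and omission works well under those conditions. The yellow-green color also fits the expected production of pyoverdine.

Acid-wash the flasks to remove stray iron, and rinse the inoculum in medium without iron. Start both arms at the same density, with at least three independent cultures each. Harvest at similar exponential-phase densities and stabilize the RNA immediately. Normalize to reference genes that stay steady between the arms, then confirm that PrrF and pvdS are higher without iron. You can read that increase as the ordinary starvation response.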